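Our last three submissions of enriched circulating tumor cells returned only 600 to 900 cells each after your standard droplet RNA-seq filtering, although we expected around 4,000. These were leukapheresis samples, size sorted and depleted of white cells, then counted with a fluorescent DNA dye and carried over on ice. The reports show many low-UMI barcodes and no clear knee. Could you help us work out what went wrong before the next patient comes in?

My best bet is that fewer intact cells went in than the count suggested. A DNA dye such as Hoechst also counts bare nuclei, which can be the largest background class here because they sort with cells but lack the surface antigens needed for depletion. It counts dying cells too, and their leaking RNA blurs the knee. Next likeliest are residual neutrophils, which can survive size sorting and CD45 depletion but yield so little RNA that standard filtering drops them. Also check whether 4,000 was the number loaded, since recovery is typically only 50 to 70%.

The mix in leukapheresis material is uncertain, but the existing data should separate these. Start from the unfiltered matrices, lower the threshold to about 100 UMIs, and cluster. High mitochondrial fractions suggest damaged cells, while high intronic content with little mitochondrial RNA suggests nuclei. A distinct FCGR3B, CSF3R and S100A8 cluster indicates neutrophils, and barcodes that all resemble the empty droplets are ambient RNA. EmptyDrops or CellBender may rescue some cells, but forcing the count to 4,000 would admit background too.

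Before the next patient, rehearse with donor material spiked with a tumor line. Count with acridine orange and propidium iodide after each step and again on arrival, and stain an unfixed aliquot for DNA, CD45, CD66b, glycophorin A (for erythroblasts) and your tumor marker. Add concanavalin A, which binds the nuclear envelope, after titrating it on intact cells and isolated nuclei. Bare nuclei are lectin-positive, marker-negative and lack cytoplasm in brightfield. This shows where cells die and how many are really tumor cells.

Bare nuclei also take up propidium iodide, so tally them separately. If viability is still below about 80%, shorten processing, reduce sorting pressure if possible, and load within 30 minutes of finishing. Wash once at 300 g for five minutes in low-binding tubes, and resuspend in PBS with 0.04% BSA, without EDTA. Use dead-cell removal only if you can afford the losses. If neutrophils dominate, add CD66b depletion. To recover 4,000 cells, load about 7,000 live ones, counted just before loading.

If the rehearsal still looks poor, consider immediate fixation for a probe-based assay, or plate sorting if you have only a few hundred tumor cells. Check tumor markers in the 600 to 900 you already have, too, as those runs may still be usable.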